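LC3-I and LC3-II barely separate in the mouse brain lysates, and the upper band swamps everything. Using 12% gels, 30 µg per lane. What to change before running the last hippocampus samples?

Switch to a 15% Tris-glycine or 16% Tricine gel. Brain normally has far more LC3-I than LC3-II, so you need extra separation. Test these conditions on spare cortex first:

1. Load 10, 15 and 20 µg, freshly heated in sample buffer, to narrow the upper band.
2. Run until the 10 kDa marker nears the bottom.
3. Transfer to 0.2 µm PVDF in 20% methanol, at 100 V for about 60 minutes in a cold tank.
4. Include bafilomycin-treated cell lysate to locate LC3-II.
5. Take short and long exposures, and normalise unsaturated LC3-II to total protein.

If LC3-I still swamps it, spin a detergent-free postnuclear supernatant at 100,000 g for an hour. LC3-II pellets with the membranes, while most LC3-I stays soluble.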